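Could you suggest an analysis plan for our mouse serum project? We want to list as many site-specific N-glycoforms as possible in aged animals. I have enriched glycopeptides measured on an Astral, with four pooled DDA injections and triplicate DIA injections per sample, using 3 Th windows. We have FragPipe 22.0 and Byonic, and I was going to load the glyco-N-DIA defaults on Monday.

Search the DIA spectra directly in Byonic, letting it calculate each precursor's mass and charge from MS1. The defaults you had in mind discard every glycan lacking a UniMod identifier when the library is written. Close to half of your identifications could disappear, and further injections or a bigger glycan database would meet the same filter.

Allow two precursors per scan, set tolerances of 10 ppm for precursors and 20 ppm for fragments, and filter each run to a 1% false discovery rate. Keep matches that recur within your triplicates.

Do not count on the alternatives. MSFragger finds next to nothing when DIA files are labelled as DDA, and going through DIA-Umpire is likely to reach roughly a quarter of Byonic's depth.

Error control for peptides does not establish the glycan, so examine Y ions and monoisotopic peaks for key hits. Two fucoses are only 1.02 Da heavier than one NeuAc. These expectations rest on limited plasma evidence, so process one mouse sample both ways and compare the lists. Each may contain hits the other misses.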